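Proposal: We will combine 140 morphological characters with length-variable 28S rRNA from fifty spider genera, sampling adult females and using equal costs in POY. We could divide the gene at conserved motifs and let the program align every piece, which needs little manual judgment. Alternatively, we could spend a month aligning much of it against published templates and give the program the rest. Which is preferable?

Review: The options differ in how much of the evidence the search may rearrange. An optimizer rewarded for overall agreement can obtain it by making the flexible data conform to the rigid data. Your morphological scores are rigid, while nucleotide homologies under the first option are flexible throughout each piece. The tree could thus echo anatomy while appearing to have molecular backing.

I recommend the second option, provided the templates describe secondary structure. Load confidently homologous positions as prealigned, with gaps as a fifth state, and weight morphology at one. Expect a slightly longer tree, which is no mark against it, since freer alignment naturally lowers cost. Restrict direct optimization to the ambiguous regions, one fragment apiece, and never pool non-homologous helices.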